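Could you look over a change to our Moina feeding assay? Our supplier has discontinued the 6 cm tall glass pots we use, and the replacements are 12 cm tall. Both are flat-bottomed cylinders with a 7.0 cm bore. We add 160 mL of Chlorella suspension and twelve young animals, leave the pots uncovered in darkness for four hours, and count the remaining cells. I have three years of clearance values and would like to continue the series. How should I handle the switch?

You can switch pots and continue the series. A change of container matters when it alters water depth relative to diameter. In a deeper, narrower column, Moina tend to rest more, swim more slowly and remove fewer algae, so such a change calls for running the old and new vessels side by side.

Your bore is still 7.0 cm, however, and you are still adding 160 mL. The water will stand about 4.2 cm deep in either pot, giving the same ratio of roughly 0.6. All the extra height is dry glass above the animals.

Wash the new pots as you did the old ones, and keep your usual animal size, starting food, temperature and mixing schedule. Set up about six grazed pots and six pots of algae alone. After four hours, mix and count each one. Divide the mean control density by each grazed density, take the natural logarithm, and multiply by 160/(12 × 4) to obtain millilitres cleared per animal per hour. Record the date of the change, and enter the values without adjustment.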